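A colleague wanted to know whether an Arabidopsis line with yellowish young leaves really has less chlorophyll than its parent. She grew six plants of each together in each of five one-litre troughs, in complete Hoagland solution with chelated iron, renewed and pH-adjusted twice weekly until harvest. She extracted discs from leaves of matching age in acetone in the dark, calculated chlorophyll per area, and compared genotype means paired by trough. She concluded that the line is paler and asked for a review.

Her comparison is sound. Shared troughs deserve a second look when plants are being starved of iron. The roots then induce transporters that also take in manganese and zinc, and the accumulation of those metals appears to add to the chlorosis. Crowding cuts each plant's share and can hide symptoms, which is why such experiments call for few plants per volume and full-strength manganese and zinc.

These plants, however, received fresh chelated iron right up to harvest. There was no iron starvation treatment for crowding to weaken. The two genotypes also drew on the same solution in every trough, so neither was offered more of any metal.

She has no reason to regrow the plants singly or to adjust the readings for density. Pairing by trough is appropriate, because it allows for differences between containers and avoids counting neighbours as independent replicates. She should report the mean difference with its confidence interval and state that the line has less chlorophyll per leaf area in complete solution. Why it is paler remains a separate question.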